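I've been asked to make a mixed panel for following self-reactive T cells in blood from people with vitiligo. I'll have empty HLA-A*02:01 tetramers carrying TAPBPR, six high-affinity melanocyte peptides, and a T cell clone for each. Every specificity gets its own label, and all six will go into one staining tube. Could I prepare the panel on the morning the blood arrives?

It's tempting, since HLA-A*02:01 monomers release TAPBPR within an hour. But mine are tetramers, and their timing isn't established. Mouse H-2Dd tetramers loaded for an hour keep the chaperone despite exhaustive washing and stain more weakly, though that rests on one peptide. Leftover TAPBPR would matter here, because on HLA-A*02:01 tetramers it swaps bound peptide for free peptide. Washing it out stops detectable exchange.

So I'll load overnight at 4 °C with a tenfold molar excess of peptide, then block with tenfold excess biotin for an hour at room temperature. Each specificity gets its own wash, with 1,000 volumes of PBS on a 100 kDa filter. SDS-PAGE of the retained material beside a no-peptide control should show the TAPBPR band gone.

Then I'll titrate on the clones beside refolded and irrelevant-peptide tetramers. I'll also offer a washed sample a different panel peptide and confirm that it doesn't stain that peptide's clone.

I'll finish all this before the blood comes, and mix only tetramers showing neither chaperone nor exchange.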